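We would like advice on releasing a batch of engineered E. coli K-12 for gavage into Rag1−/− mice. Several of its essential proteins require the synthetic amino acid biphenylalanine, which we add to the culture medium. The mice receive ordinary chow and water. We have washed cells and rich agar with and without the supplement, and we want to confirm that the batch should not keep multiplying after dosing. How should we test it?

Plating with and without supplement is the usual first test, and it is the right one here. It can mislead when a strain needs something the host contains, such as uracil, because traces may support growth without reversion. In that case you would compare rescue concentrations with those of a tolerated strain. But biphenylalanine is not supplied by mice, their microbes or ordinary chow, so a concentration series would not change your decision.

Go ahead and test for escape. Make sure the cells have had two washes, then plate dilutions on supplemented agar to count viable cells. Spread more than one dose's worth across unsupplemented plates and incubate for about a week to catch slow colonies. Divide the colonies on those plates by the viable cells plated to get the escape frequency. If none appear, the approximate 95% upper limit is three divided by the number plated.

Compare that figure with your approved release limit. If the batch passes, proceed with the normal welfare monitoring for immunodeficient animals.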